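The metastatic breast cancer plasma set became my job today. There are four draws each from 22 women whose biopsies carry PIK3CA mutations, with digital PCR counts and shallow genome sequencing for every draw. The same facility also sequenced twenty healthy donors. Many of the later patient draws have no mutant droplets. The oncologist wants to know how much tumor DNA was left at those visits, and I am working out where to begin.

I need our own background level first. I'll run ichorCNA on donors withheld from its normal panel and on independently verified low-burden patient draws, since donors alone may read too low. The software sometimes plateaus around 5%, even at 6× when tuned for low purity, yet often returns under 3%, or zero with tumor DNA still present. Only our controls can show which applies here. If a droplet-negative visit stands far above that background, I'll take it seriously and compare its profile with the biopsy. Missing PIK3CA doesn't cap tumor fraction.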